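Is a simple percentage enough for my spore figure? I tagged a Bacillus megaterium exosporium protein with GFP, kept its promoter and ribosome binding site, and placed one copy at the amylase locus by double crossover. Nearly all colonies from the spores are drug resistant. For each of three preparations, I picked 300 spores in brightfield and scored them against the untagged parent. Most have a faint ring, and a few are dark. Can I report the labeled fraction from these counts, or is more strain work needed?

Your fusion sits in the chromosome as a single copy, and that means you can go ahead with the counts you have.

Extra strain work is needed when a fusion is carried on a replicating plasmid. Such strains can give many dark spores even though almost all retain the marker, so their labeled fraction may reflect the expression system. The remedy is to compare with an integrated fusion, which is what you already built. Faint signal on a large majority of spores is the expected appearance.

Your scoring is also sound. Choosing spores in brightfield gave dark ones a fair chance of being included, and the parent strain defined the background.

For each preparation, calculate p = fluorescent spores / 300 and the standard error sqrt(p(1 − p)/300). Show all three values so that readers can see the variation between batches, and describe the ring pattern among labeled spores separately. Call the result the percentage with detectable fluorescence, since a few weak rings may fall below your threshold. You have no reason to rebuild the strain.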